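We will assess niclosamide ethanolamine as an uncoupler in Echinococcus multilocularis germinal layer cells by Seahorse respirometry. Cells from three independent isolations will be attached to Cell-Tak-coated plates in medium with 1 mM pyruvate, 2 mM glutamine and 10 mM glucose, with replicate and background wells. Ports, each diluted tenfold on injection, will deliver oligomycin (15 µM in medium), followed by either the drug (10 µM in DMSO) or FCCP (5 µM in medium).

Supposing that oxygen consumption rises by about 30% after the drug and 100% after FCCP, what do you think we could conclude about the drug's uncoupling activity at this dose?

You could not conclude that the drug uncouples at this dose, or that it is weaker than FCCP, because its effect cannot be separated from that of its solvent.

Increased respiration after oligomycin normally suggests uncoupling, and a trace of DMSO would not trouble that reading. Here, however, the port contains drug in DMSO, so tenfold dilution gives 1 µM drug in about 10% DMSO, roughly a hundred times the usual level. That much can permeabilise membranes, disturb mitochondria and perturb the oxygen reading. It could produce the 30% rise itself, or injure the cells and suppress a much larger drug response. FCCP is delivered in medium and so does not share the problem, and cell-free background wells cannot correct for effects on cells. The doubling with 0.5 µM FCCP does show that the preparation can respond.

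Repeat with a concentrated drug stock diluted into assay medium, keeping final DMSO near 0.1% in drug, FCCP and vehicle-only wells. Titrate the drug, since excess uncoupler depresses respiration. A dose-dependent rise above vehicle would then support uncoupling.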